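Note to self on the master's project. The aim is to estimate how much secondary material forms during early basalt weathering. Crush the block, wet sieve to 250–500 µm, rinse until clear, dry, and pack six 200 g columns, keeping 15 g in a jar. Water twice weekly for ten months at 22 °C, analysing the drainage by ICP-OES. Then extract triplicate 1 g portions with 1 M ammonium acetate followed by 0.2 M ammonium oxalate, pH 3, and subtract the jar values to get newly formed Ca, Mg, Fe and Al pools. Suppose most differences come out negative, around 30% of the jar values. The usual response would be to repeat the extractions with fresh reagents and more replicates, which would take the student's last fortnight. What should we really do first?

Would repeating the extractions change anything? Random scatter among 1 g portions should give differences of both signs, and the triplicates already show me its size. A bad reagent should affect jar and column samples similarly if they were run together. Moisture would dilute the column values, but a 30% deficit would require obviously wet material. Calcium oxalate precipitation makes the second-step Ca unreliable, yet it cannot explain the other elements. None of this makes a strong case for spending the fortnight.

The subtraction assumes that whatever was extractable at the start is still there, with new material added on top. But crushing does more than set the grain size. It leaves damaged, reactive surfaces and adhering fines that can survive rinsing until the water looks clear. Nor are my extractants specific to secondary products. Acetate can take Ca and Mg from fresh surfaces and carbonate, while acid oxalate attacks magnetite and some olivine and glass. The jar has preserved that easily attacked material, whereas ten months of watering may have dissolved it, flushed it out or coated it. Negative differences could therefore be real even while secondary phases were forming, and more replicates would only measure the same net change more precisely.

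I can test this with data we already have. If the missing Ca and Mg were leached, cumulative drainage export per gram of rock should be at least comparable to their deficits. Fe and Al are poorly soluble in near-neutral, aerated water, so deficits without matching export would point instead to reduced extractability or loss of particles. Even a good match would not tell me how much of the original pool remains, so I cannot simply add the drainage back and call the result new material.

I'm fairly confident that the baseline is the problem, although the mechanism remains an inference. We should skip the repeat and first compare each element's deficit with its cumulative drainage export. The student can then use the fortnight to write up element release and net changes in extractable pools, stating that this subtraction does not quantify secondary formation.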